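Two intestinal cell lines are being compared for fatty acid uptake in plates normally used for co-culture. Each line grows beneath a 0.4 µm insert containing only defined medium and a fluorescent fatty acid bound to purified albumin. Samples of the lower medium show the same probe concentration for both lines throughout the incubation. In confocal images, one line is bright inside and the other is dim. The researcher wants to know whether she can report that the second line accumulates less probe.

Start with how the signal arises. At a fixed time and below saturation, background-subtracted fluorescence is approximately

S = Σ (A × P × U),

summed over carriers. Here A is the amount of label supplied on a carrier, P is the fraction crossing the membrane, and U describes how readily recipients accumulate it.

With living donors, the carriers are often unknown. For large vesicles or released droplets, P may approach zero, so a low S could conceal real contact-free transfer. Applying unfiltered conditioned medium removes P from the expression. That is the reason for pairing it with inserts in donor experiments.

These inserts, however, contain no donors. The supplied carrier is albumin, which is only several nanometers across and fits easily through 400 nm pores. The sum reduces to one term, and the lower-medium samples confirm that A × P is equal for both lines. It follows that

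S₂ / S₁ = U₂ / U₁.

No conditioned medium arm is needed. She should subtract each line's unlabeled background, compare fluorescence per cell across replicate wells, and report the lower accumulation as usual.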